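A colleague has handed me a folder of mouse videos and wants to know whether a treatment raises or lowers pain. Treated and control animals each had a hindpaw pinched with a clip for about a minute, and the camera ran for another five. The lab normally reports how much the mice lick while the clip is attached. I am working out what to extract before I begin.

Suppose I find less licking. That could mean relief, or it could mean a mouse is shaking its paw too hard to get its mouth to it. That explanation is unproven, but I can look for it in the bout timelines. So I need three main measurements: seconds shaking during the pinch, seconds licking during it, and seconds licking across the five minutes afterward. Controls should soon leave the freed paw alone. If treated mice shake more and keep tending it, I will call their response heightened, however little they licked while clipped.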